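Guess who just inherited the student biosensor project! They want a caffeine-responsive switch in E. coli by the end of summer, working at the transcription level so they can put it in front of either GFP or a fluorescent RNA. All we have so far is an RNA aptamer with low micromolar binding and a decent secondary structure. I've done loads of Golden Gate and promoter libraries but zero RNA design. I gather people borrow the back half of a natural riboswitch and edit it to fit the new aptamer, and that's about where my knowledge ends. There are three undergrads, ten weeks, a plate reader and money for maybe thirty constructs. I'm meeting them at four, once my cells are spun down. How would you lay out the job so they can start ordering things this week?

I'd borrow one proven back half (the expression platform) and vary its junction with your aptamer over two rounds. Start with the Ceres and Batey modular platforms. The B. subtilis metE platform turns off with ligand, while the pbuE-derived designs turn on. I'd choose on, because caffeine toxicity can mimic an off response.

Binding stabilises the aptamer's closing stem, which competes with the platform for a shared strand. The students' job is to tune that competition while leaving the binding core, U-tract and, where possible, terminator hairpin alone.

- This week, order the aptamer fusions and controls. One student can design about twelve variants with different closing-stem lengths, checking partial and full transcripts in ViennaRNA. Another builds a low-copy Golden Gate GFP vector with a moderate constitutive promoter. The third tests growth in 0 to 10 mM caffeine.
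- In weeks two to four, build and screen, including three controls: no terminator, terminator only and a published transcriptional theophylline switch. Measure GFP/OD in triplicate in supplemented M9, with and without the highest harmless dose. Cells often need far more ligand than the Kd suggests.
- In weeks five to seven, spend ten constructs refining the best two. If they are always bright, weaken the aptamer's closing stem, and if always dark, strengthen it. If a bright one has an edited terminator, first test that hairpin without the aptamer, since a few flipped pairs can cause leak even in a fully paired stem.
- In weeks eight to ten, run dose responses and use the last five for binding-dead mutants and a fluorescent RNA such as scaffolded Broccoli. It will be much dimmer than GFP and needs DFHBI-1T.

Before ordering, check that the aptamer's ends form a stem whose sequence can change without losing binding. If not, or if round one is flat, keep it intact and append a spacer, a complement to its 3′ end and a U-tract.

At four, tell them that a reproducible two- to threefold response would be a success.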